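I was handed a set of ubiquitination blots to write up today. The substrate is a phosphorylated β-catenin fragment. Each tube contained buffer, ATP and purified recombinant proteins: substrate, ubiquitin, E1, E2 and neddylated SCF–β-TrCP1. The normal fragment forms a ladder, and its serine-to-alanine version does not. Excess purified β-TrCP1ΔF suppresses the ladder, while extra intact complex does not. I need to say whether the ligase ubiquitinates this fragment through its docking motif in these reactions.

Is there any reason to doubt the plain reading? This pair of results causes trouble when the readout is a protein's function in cells. The mutation removes a docking site and ΔF sits on it, so both can shut out an unknown partner that really does the work. There I would need to knock out both paralogs, add the receptor back and compare wild type with mutant. Even that advice comes from one disputed case, Vpu, and needs checking in each cell line.

But these tubes hold only purified proteins. There is no lysate to supply another motif binder, and SCF–β-TrCP1 is the only E3 present. The only thing ΔF can displace from the motif is the intact ligase, and the readout is that ligase's own product. The ordinary interpretation holds, so I will do the ordinary analysis.

1. I will check that the normal and mutant fragments went in at equal amounts and received the same kinase treatment.
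2. I will look at the routine lanes lacking ATP or E3, and run them if they are missing, to confirm that the ladder needs the complete reaction.
3. I will choose unsaturated exposures and subtract the local background.
4. I will estimate conversion as one minus the ratio of unmodified substrate at the endpoint to unmodified substrate at time zero, since long chains transfer unevenly.
5. I will compare conversion across the four conditions, plotting each independent reaction.

Provided those routine checks are clean, I will write, "Reconstituted SCF–β-TrCP1 ubiquitinates the fragment through its phosphorylated docking motif." The mutant shows that the site is needed, and ΔF shows that competing for it blocks the reaction. That answers the question about these tubes, and I see no reason to request knockout cells. I can start the figure this afternoon.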